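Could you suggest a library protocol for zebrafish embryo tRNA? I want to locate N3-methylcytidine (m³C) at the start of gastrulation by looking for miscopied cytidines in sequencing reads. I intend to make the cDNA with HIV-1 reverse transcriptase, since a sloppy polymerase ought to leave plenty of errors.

Start with ProtoScript II instead. Errors help only when the enzyme reads through, and in one synthetic m³C context the HIV reaction stops more and mutates no better. ProtoScript II also finds nearly all established human tRNA sites. Zebrafish lies beyond that evidence, so check performance with an m³C spike-in.

Incubate for one hour at 42 °C in the supplied buffer with 1 mM dNTPs, 10 mM DTT and RNase inhibitor. Beforehand, demethylate a portion with AlkB D135S for two hours at 25 °C. Keep only cytidines whose mismatches recur in untreated replicates and drop in that portion.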